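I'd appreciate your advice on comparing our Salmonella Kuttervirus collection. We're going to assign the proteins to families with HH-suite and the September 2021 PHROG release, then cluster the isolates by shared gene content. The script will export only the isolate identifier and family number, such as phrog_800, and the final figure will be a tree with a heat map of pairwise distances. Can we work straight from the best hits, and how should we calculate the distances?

Yes, work straight from the best hits. PHROG annotation can mislead when a family's functional name is copied and read as a statement of what a protein does. Your analysis uses only family numbers. Two isolates that carry phrog_800 share that family whatever it is called, so correcting its name would change none of your distances.

1. Build a profile for each protein with HHblits against UniRef30, and search it against the same PHROG release for every isolate.
2. Retain the best hit when its probability is at least 80% and its E-value is at most 1e-4. Leave other proteins unassigned, and do not pool them as one shared family.
3. Make a presence and absence table with one row per isolate and one column per family number.
4. For each pair, calculate the Jaccard distance, which is one minus the number of families in both isolates divided by the number in either.
5. Cluster the distances by average linkage.

Give the release and thresholds in your methods, and draw the tree and heat map as planned.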